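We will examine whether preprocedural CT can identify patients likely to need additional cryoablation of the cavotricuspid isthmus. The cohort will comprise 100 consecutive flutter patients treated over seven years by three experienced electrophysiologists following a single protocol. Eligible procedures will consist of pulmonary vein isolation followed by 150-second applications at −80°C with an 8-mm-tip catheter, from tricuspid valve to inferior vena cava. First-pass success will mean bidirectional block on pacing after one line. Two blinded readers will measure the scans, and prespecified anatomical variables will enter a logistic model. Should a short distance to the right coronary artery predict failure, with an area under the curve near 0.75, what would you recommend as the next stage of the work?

I start with what first-pass failure physically records, which is tissue still conducting across the isthmus after one line of freezes. A nearby right coronary artery carries warm blood that could keep adjacent muscle above a lethal temperature, so the proposed association makes sense. Pacing can mistake very slow conduction for block, and cold can stun tissue temporarily, but these errors would have to track arterial distance to create the finding. Otherwise they would mostly blur it.

I next wonder about improvement over seven years. If anatomy were irrelevant and practice explained the failures, I would see them clustered in the early cases, with an area under the curve for distance near 0.5. To reach 0.75, patients with close arteries would also have to be heavily concentrated in those years. With consecutive recruitment, experienced operators and one protocol, that seems unlikely, and adding procedure date and operator to the model would check it cheaply.

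My remaining concern is precision. If roughly 30 to 40 patients fail, the 95% interval around 0.75 would be about 0.65 to 0.85. Prespecification limits overfitting, but any cutoff chosen in these patients will look somewhat better than it performs elsewhere. That affects how useful the predictor is more than whether the association exists.

I would treat this as a credible, moderately discriminating predictor and move to prospective validation at other centres. I would first bootstrap the model, then fix the measurement method, coefficients and cutoff. The new cohort should include roughly 100 failures or more, with operators blind to the distance and block rechecked after a standard wait. I would assess calibration and whether distance adds to isthmus length and thickness. If it holds up, a trial of CT-guided line placement or freeze duration would follow, measuring durable block, recurrence and coronary safety.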